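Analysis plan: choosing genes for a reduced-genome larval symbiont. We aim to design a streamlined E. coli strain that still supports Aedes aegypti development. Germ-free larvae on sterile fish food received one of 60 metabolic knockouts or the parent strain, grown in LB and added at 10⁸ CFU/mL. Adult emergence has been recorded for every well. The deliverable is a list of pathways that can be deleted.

At 10⁸ CFU/mL, the inoculum is itself a meal. Larvae digest these LB-grown cells, which probably replaces missing nutrients and can hide a substantial defect entirely. We will therefore approve no deletion from the existing data. All 60 knockouts, including those that looked normal, will be rescreened from about 10³ CFU/mL, once a pilot confirms reliable development with the parent, since no optimal dose is established. Counts from water and washed larvae will identify poor growers. Only knockouts supporting normal development from the low start will be listed. The existing data will serve as the rescue comparison.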